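Glance at a healthy-looking layer of cells and you might call it uninfected. With vaccine vectors made from mild Newcastle disease virus, you could be wrong. Some cell lines support infection with barely visible damage, so counts based on damage run low.

More generally, if a process must produce a conspicuous effect to be counted, its quiet instances are lost.

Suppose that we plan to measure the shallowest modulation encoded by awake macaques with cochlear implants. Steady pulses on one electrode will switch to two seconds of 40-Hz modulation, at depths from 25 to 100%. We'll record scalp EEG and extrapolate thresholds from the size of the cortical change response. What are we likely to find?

Read encoding for infection, and the change response for visible damage. We should suspect that the animals will look less sensitive than they are. Adult human implant users usually lose this response below full depth while still encoding the modulation, so fits run high or fail. The cause is unknown, and macaques may differ.

To find out, test the 40-Hz steady-state response in the modulated part of each trial. Sample fast and interpolate over the pulse artifacts, then plot phase lag at 34, 37, 40 and 43 Hz. Artifact gives a flat line, while neural activity gives a delay, 30–50 ms in humans. If a neural response persists where the change response has gone, drop the extrapolation and report the shallowest significant depth as a ceiling on threshold.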